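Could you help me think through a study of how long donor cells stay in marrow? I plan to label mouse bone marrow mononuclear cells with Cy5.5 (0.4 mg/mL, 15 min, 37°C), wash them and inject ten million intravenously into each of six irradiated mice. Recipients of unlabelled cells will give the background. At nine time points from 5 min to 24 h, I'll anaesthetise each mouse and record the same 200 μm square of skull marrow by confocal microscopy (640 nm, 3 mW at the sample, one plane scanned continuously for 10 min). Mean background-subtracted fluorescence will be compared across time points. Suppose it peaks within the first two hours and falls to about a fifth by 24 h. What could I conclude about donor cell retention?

The ten minutes of continuous scanning stands out. At 3 mW, each session delivers 1.8 J to a 200 μm square, roughly 4,500 J/cm², and you repeat that nine times. As a rough estimate, each dye molecule staying in the field would be excited millions of times per session, enough to bleach much of a cyanine such as Cy5.5. The resulting reactive oxygen could also injure labelled cells.

That loss pushes in the same direction as your result, and falls hardest on the cells that stay put. Early arrivals followed by cumulative bleaching could produce both the peak and the fivefold decline without any cells leaving. Unlabelled recipients cannot correct for it.

You could conclude that labelled cells reach skull marrow early, but not that only a fifth remain. Use brief, low-power stacks, sample fresh fields at each time, and count cells. Compare the repeatedly scanned field with fields first imaged at 24 h, and confirm retention by flow cytometry with a congenic or genetic donor marker in separate mice.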